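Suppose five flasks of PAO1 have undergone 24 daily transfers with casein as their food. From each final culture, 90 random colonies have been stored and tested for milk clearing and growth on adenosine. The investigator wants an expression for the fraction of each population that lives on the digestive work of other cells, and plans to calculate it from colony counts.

Growth on casein takes two secreted enzymes, and milk clearing mainly reveals one. The visible endoprotease, LasB, requires LasR. The aminopeptidase PaAP requires both LasR and RpoS. Losing RpoS therefore creates a cheater that still passes the milk and adenosine tests.

Among N isolates, let L fail both tests, and let R be halo formers lacking RpoS function. Then

cheater frequency = (L + R)/N.

The usual estimate, L/N, falls short by R/N, which can reach about a quarter.

Measuring R requires a trait that depends on RpoS. Replicate all isolates onto M9 agar without ammonium, supplying 0.5% sodium pyruvate and, as sole nitrogen source, 0.5% N-acetyl-L-glutamate (NAG). Incubate for 24 hours at 37°C beside wild-type, lasR and rpoS controls. Halo formers growing marginally or not at all give R. Triple negatives already belong to L. Report isolates failing only adenosine separately.

The NAG link is unexplained and lightly tested, so verify passes as well as failures. In liquid NAG medium started at OD600 0.05, wild type should exceed 1 by 18 hours, while null mutants stay below 0.1. Confirm representatives through sequencing and casein growth, alone and in competition.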